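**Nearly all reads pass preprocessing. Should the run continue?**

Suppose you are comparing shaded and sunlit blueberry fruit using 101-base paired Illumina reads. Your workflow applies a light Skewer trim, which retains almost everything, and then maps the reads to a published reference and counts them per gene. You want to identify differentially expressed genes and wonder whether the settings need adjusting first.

**When it is a problem.** High retention is misleading when lightly trimmed blueberry reads go into de novo assembly with SOAPdenovo-Trans at k = 25. BUSCO recovery then falls to around half of what strict trimming allows, whereas Trinity and Trans-ABySS usually become marginally more complete. A SOAPdenovo-Trans job calls for error correction followed by Trimmomatic's adapter clipping and Q15 sliding window, even when that removes close to a quarter of the input. It also merits a comparison with Trinity, whose completeness it can meet or exceed on strictly filtered reads at k = 21 or across several k-mers.

**What to look at.** Check where the reads go next. Yours are mapped to a reference that already exists, so there is no assembly step in which genes could be lost. Light trimming is a sound default for counting because more reads map in total. Tightening it would throw away usable counts.

**What to do.** Keep the Skewer settings, apply them equally to shaded and sunlit samples, and continue to mapping and differential expression.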